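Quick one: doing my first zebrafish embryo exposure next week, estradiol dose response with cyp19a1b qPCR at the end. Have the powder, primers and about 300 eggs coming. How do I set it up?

I would expose from about 4 to 96 hours post fertilisation, using a vehicle control and 0.1, 1, 3, 10 and 100 nM estradiol. The half-maximal response is usually in the low nanomolar range. Three dishes of 12 embryos per group takes 216, leaving room for bad eggs, and spares can provide a medium-only control.

- Dissolve estradiol at 2.72 mg/ml in DMSO for a 10 mM stock, weighing it with gloves in a suitable enclosure. Prepare a 10,000-fold stock for each dose and store aliquots at −20°C. Adding 10 µl to 100 ml of E3 gives 0.01% DMSO throughout.
- Select fertilised, normally developing embryos and distribute them randomly into covered glass dishes, since plastic can adsorb steroids. Use 20 to 25 ml per dish at 28°C with 14 hours of light daily, and leave the chorions on.
- Renew with freshly made solution daily, working from controls upwards with separate pipettes. Remove dead embryos, record hatching and deformities, and collect the medium as chemical waste. Aim for at least 90% control survival.
- At 96 hours, euthanise and pool ten larvae per dish, then homogenise in 500 µl of TRIzol or snap-freeze. Each dish is one biological replicate.
- Treat the RNA with DNase and reverse transcribe equal amounts, around 500 ng. Normalise to two references, such as eef1a1l1 and rpl13a, and include no-RT and water controls. Run statistics on ΔCq and fit a four-parameter curve against log concentration.

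Expect strong induction, often tenfold or more, at the top doses. If the response is flat, check the stock dilutions and primers first.

Ask how old the eggs will be on arrival. Starting at 24 hours is fine if all groups match, and finishing at 96 keeps you below the usual five-day regulatory threshold, though local rules vary. If you end up short of embryos, drop the 3 nM group before sacrificing replicates.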